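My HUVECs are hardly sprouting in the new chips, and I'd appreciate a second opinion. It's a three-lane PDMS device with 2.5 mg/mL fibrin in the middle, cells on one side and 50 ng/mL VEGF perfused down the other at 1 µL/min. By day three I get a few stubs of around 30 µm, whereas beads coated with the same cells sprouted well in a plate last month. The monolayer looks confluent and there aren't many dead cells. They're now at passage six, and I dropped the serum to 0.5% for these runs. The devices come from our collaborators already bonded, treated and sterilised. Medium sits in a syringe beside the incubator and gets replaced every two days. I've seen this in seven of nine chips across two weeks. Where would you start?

I'd start with the serum. At 0.5%, HUVECs can hold a monolayer yet be too starved to invade over three days. Go back to the medium that worked for the beads, typically EGM-2 with 2% serum, in both channels, with the extra VEGF on the far side. If the bead assay included fibroblasts, that difference may matter even more, because HUVECs sprout poorly in fibrin with VEGF alone. Add lung fibroblasts to the far channel or use their conditioned medium.

Next I'd suspect VEGF delivery. Two days in a room temperature syringe, followed by tubing and PDMS with little carrier protein, could leave much less than 50 ng/mL. Add 0.1% BSA, load fresh medium daily and ask your collaborators what "treated" means, since a treatment for gel adhesion may also bind VEGF. An ELISA on fresh medium, the syringe contents and the outflow will locate any loss. Also run fluorescent 40 kDa dextran to check the gradient, as a pressure imbalance can flatten it.

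The cells and gel come third. Passage six is often usable, but sprouting declines with age, so thaw passage three or four if you can. Match the fibrinogen lot, thrombin and aprotinin to the bead experiment.

The quickest way to separate these is to repeat the bead assay with your current cells in the original medium, fresh 0.5% medium and medium collected from a cell-free chip, keeping VEGF nominally equal. Failure in both low-serum conditions points to the medium, failure only in the outflow points to delivery, and failure everywhere points to the cells or fibrin. Alongside, run three chips in the original medium, fed daily from reservoirs. I'd expect sprouts of 100 µm or more by day three.

If the beads sprout but those chips don't, add 250 to 500 nM sphingosine-1-phosphate to the VEGF side, and tilt the chips for 15 minutes at seeding so that cells settle directly on the gel face.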